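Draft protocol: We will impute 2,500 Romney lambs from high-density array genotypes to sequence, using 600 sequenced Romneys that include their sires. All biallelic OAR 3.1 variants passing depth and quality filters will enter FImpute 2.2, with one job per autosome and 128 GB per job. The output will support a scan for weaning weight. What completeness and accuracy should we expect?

Comments: A poorly matched reference is the usual concern, but yours shares the lambs' breed and contains their sires. Less secure is the assumption that every stretch is equally recoverable. When measured points thin out just where the unmeasured ones multiply, too little information remains to choose among reconstructions.

In sheep, some megabases combine scarce array markers with excess sequence variants, probably through duplication, faulty assembly or extreme diversity. Expect a high average correlation that conceals windows below 0.7, where weight loci could be missed. Also be prepared for no chromosome 10 output, since one such block can make FImpute abandon the chromosome. Evidence for that particular failure is limited, so screen your own panel too.

1. Tally markers and variants in non-overlapping 1-Mb windows, flagging marker-poor, variant-rich ones relative to the chromosome median.
2. Cut 70–74 Mb of chromosome 10 from reference, targets and map, and renumber the indices.
3. Keep other flagged blocks, including 25–28 Mb on chromosome 20. If a job aborts, drop its most extreme block and rerun.
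4. Plot five-fold cross-validated accuracy per window, marking poor windows unreliable and excluded ones untested.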